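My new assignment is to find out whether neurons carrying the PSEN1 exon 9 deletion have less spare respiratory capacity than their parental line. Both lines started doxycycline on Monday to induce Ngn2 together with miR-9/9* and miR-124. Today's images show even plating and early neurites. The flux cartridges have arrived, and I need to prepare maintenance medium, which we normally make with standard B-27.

Our usual supplement could hide the deficit, probably because its antioxidants protect the mutants. From day 5, my primary condition for both lines will be 2% B-27 minus antioxidants, renewed every three days. I will compare maximal over basal respiration, each corrected for non-mitochondrial oxygen use, on days 12 and 20. With our microRNAs the loss may show by day 12, whereas Ngn2 alone could need day 20. Results vary from lab to lab, so I will keep some wells on standard B-27 and see whether the supplement matters here.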